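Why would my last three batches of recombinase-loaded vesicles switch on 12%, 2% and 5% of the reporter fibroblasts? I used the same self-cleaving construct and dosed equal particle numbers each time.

Most likely, equal particle numbers contained unequal amounts of active recombinase, since counts include empty vesicles and debris. I'd suspect these causes, in order:

1. Transfection or producer health varied, changing loading and any fusogen levels. Fix passage range, density, DNA ratios and harvest time.
2. Cleavage or storage differed. With NS3 or DnaB intein linkers, cleavage seems to stop by isolation, so standardize culture conditions rather than relying on a later incubation. Freeze single-use aliquots.
3. The fibroblasts varied between assays. Match passage and confluence.

Retest all three batches on one plate at three doses, and blot equal particle numbers for recombinase and any fusogen. If the gap disappears, blame the assay. Weak total signal indicates poor loading, extra full-length fusion indicates poor cleavage, and matching blots suggest storage damage.

From now on, dose by activity against a frozen reference batch, and pool preps if variation persists.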